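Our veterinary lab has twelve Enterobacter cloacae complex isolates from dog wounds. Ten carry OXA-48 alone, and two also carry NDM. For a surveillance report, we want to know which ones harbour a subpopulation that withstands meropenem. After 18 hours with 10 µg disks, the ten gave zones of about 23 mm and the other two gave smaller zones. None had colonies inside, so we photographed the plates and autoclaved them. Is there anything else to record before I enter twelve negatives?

Your isolates make OXA-48, and their plates were discarded at 18 hours. In such producers, surviving cells can be slow to form visible colonies, so even a wide, spotless zone may contain some by 40 hours. Enter all twelve as undetermined and set them up again.

1. Prepare lawns on Mueller–Hinton agar, including a susceptible control strain. Apply a 10 µg meropenem disk and, if you can, one with 10 µg meropenem plus 5 µg avibactam.
2. After 18–20 hours at 37 °C, record diameters and inner colonies, and take photographs. Assign susceptibility categories from this reading only.
3. Put the same plates back, control included, until they have had 40 hours altogether. This is the step your first run lacked. Compare them closely with the photographs, because new colonies may be few.
4. Examine the control. If its zone is still clear, drug decay alone is an unlikely explanation for late colonies. If it is not, repeat the run.
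5. Examine the combination zones. Colonies confined to the plain meropenem zone suggest reliance on an avibactam-sensitive enzyme. Go by colonies, since diameters may barely differ. This check does not apply to your two NDM carriers, because avibactam does not inhibit metallo-beta-lactamases.
6. Call an isolate positive if discrete colonies of the same species appear at either reading, and note when. Call it screen-negative only if it is clear at 40 hours. Report any with no zone as resistant.

Give the incubation time in your report, and list carbapenemase status separately. Cells rarer than about one in 100,000 can escape detection, so a negative neither excludes heteroresistance nor predicts successful treatment.

The 40-hour timing rests on limited evidence, and local enzymatic breakdown of meropenem could contribute to late growth. To check your positives, compare colony and parent minimum inhibitory concentrations and perform population analysis profiling. Do so promptly, since resistance can fade without the drug.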